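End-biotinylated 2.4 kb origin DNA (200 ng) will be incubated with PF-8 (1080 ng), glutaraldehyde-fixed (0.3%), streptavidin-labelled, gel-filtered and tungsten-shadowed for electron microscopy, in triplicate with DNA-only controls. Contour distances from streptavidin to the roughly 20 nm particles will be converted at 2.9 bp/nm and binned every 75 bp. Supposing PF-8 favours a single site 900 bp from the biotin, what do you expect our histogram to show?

Expect one peak near 900 bp, about 310 nm from the streptavidin on a roughly 830 nm molecule, above a low background of nonspecific binding. Because 900 bp falls on a bin boundary, the 825–900 and 900–975 bp bins will probably share it. DNA-only controls should show essentially no such particles.

The end label fixes orientation, so there will be no mirror peak at 1,500 bp. Could PF-8 shorten the DNA enough to misplace the site? A 20 nm particle spans only about 60 bp, and even a full wrap would shift its apparent centre by roughly one bin. The measured arm is mostly bare DNA, so your conversion suits this resolution.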